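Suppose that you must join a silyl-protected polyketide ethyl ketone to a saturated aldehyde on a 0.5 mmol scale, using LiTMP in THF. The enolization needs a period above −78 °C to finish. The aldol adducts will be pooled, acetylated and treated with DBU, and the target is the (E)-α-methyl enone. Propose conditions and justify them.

Model answer: The route creates stereocentres and then destroys them, which makes their formation seem unimportant. Yet isomeric intermediates may each react with their own selectivity, so whatever sets their proportions can also set the product ratio. Here, warming probably changes the enolate and hence the aldol mixture. Finishing the deprotonation in an ice bath would risk losing about a quarter of the product as Z.

Enolization temperature must therefore be controlled, because DBU cannot be assumed to deliver E from every adduct. Add 2 equivalents of LiTMP at −78 °C, stir for 30 minutes, and warm only to an internal −50 °C for 20 minutes, well below the empirical limit of −30 °C. Recool to −78 °C before adding 1.5 equivalents of aldehyde. After acetylation and elimination, check the ratio by crude NMR.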